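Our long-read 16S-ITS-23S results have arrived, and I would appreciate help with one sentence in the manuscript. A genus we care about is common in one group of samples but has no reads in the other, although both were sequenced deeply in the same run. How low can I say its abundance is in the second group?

You can't put a number on it yet. With these amplicons, a genus can constitute a tenth of a sample and leave no reads, despite showing up elsewhere. Depth and your positive group therefore establish no maximum.

Write that it was undetected and could still be abundant. Next, reanalyze that DNA by short-read 16S with different primers, alongside blanks and known positives. If it is still missing, cite that assay's validated detection limit. Because experience with this problem is mixed, also check whether your workflow recovers every member of a relevant mock community.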